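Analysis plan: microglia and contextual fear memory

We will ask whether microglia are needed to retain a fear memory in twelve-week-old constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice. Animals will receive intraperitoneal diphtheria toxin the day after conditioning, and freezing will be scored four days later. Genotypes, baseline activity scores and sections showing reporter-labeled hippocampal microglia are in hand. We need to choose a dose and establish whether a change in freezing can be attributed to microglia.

The natural first move is to increase the dose until hippocampal microglia disappear, then inspect blood, spleen and gut. Those checks overlook lung interstitial macrophages, which express both drivers in adulthood and are removed by about a tenth of the dose that reduces microglia. Our pilot will therefore proceed as follows.

1. We will screen Tmem119 and Cx3cr1 across organs in an adult expression atlas and collect tissues containing cells that express both. Lung is mandatory.

2. We will prioritize populations with current Cre protein and strong Cx3cr1 promoter activity. Reporter labeling records past recombination and overpredicts killing.

3. Mice will receive one injection of 0, 50, 150 or 500 ng, alongside toxin-treated littermates without the receptor. We will escalate or repeat only if microglial loss is insufficient, which remains possible at 500 ng.

4. Brain and peripheral tissues will be harvested together on days 1, 3, 4 and 7 after injection. Day 4 matches the memory test. Day 1 is essential because, after a low dose, the lung cells begin returning around day 3 and are back within about a week.

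5. Within live CD45-positive lung cells, we will first set aside F4/80-positive, CD11c-high alveolar macrophages, whose abundance can hide depletion. We will then gate low-side-scatter cells positive for CD11b and F4/80. CD64-positive interstitial macrophages will be divided by CD206, and CD64-negative monocytes by Ly6C. Neutrophil and eosinophil counts will track inflammation.

6. We will compare absolute counts across doses. If none is selective for microglia, the behavioral experiment will include a low-dose arm verified to deplete lung cells while leaving microglia intact throughout.

Changed freezing in that arm would argue against microglial loss as the sole cause, but the arm cannot control for other high-dose effects, such as lung monocyte loss. Whether lung macrophage loss alters behavior is unestablished. The tenfold gap is also approximate, so our own counts with our toxin lot will set the doses.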